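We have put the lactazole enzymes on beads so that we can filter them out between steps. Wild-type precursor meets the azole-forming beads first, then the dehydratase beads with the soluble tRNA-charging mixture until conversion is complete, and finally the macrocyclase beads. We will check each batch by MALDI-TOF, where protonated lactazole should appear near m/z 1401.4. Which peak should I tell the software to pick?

Your spectrum records how far dehydration got before the ring closed. Because the peptide finishes dehydrating before it meets the macrocyclase, all five free serines react despite the preinstalled azoles. Native lactazole needs only four dehydrations, so picking 1401.4 would miss your main product, Dha4-lactazole, near 1383.4.

Monitor 1383.4, 1401.4 and 1419.4. Also spot the peptide before and after dehydration, expecting a loss near 90 Da rather than 72 Da. The heaviest product should become favored if you combine the last two sets of beads, letting cyclization interrupt dehydration.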